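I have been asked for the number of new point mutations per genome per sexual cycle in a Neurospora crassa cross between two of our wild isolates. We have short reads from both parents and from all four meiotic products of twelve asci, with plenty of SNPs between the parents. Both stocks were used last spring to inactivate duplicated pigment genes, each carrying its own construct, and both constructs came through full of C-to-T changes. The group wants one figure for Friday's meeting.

The usual approach is to average over the two parental genomes, and its flaw is that it assumes both perform repeat-induced point mutation (RIP). Some wild strains barely do. Mauriceville (FGSC2225), a natural rid mutant, gains a handful of mutations per cycle, while a proficient partner may gain over a hundred without rescuing it. Averaging such a pair roughly halves the proficient rate.

Could that happen here? Each of our stocks mutated a duplication in its own genome last spring. RIP acts before the nuclei fuse, so those crosses show activity in each parent separately. I need no pilot cross, and the average is appropriate.

My steps are these.

1. I will call variants absent from both parents, count each 2:2 mutation once per ascus, and assign it to a parent by flanking SNPs. Any 3:1 mutations go in a separate list.

2. I will split the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and everything else.

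3. I will run simulated mutations through the pipeline and divide each class's count by the fraction recovered there, since calls are easily lost in repeats.

4. I will divide each parent's corrected total by twelve and average the two rates. That is the same as dividing the combined total by 24.

5. I will describe the spectrum as usual. Roughly nine in ten mutations should lie in duplicates, mostly as C-to-T or G-to-A changes clustered on one strand.

6. I will count coding mutations directly from the annotation, because scaling by the coding fraction would overstate them about tenfold.

On Friday I will give the average as the rate for this cross. Proficient strains vary widely, so calling it typical of the species would take several crosses.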